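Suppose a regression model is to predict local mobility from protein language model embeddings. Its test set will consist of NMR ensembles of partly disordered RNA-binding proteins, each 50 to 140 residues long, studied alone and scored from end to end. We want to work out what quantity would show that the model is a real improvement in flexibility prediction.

Local spread in NMR ensembles correlates with the ordering of predicted coil above strand above helix, well enough that DISOPRED3, IUPred and PROFbval gain nothing significant over it. It follows that zero correlation is the wrong starting point for measuring improvement.

To construct a better one, let b equal 1, 2 or 3 for PSIPRED helix, strand or coil. Let y be residue RMSD averaged over sliding 10-residue windows, each fitted separately, and let p be the prediction. Only the order of b has meaning, so we use ranks:

d = Spearman(p, y) − Spearman(b, y).

Each held-out protein supplies one d. Hence we report its median with a confidence interval and apply the Wilcoxon signed-rank test. Lacking a direct comparison between this baseline and controls for predicted disorder and terminal distance, we keep those too. For the first term, a practical upper reference is the median of about 0.7 that structure-based CABSflex attains.

We claim improved ranking of ensemble spread only if the median d is clearly positive.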